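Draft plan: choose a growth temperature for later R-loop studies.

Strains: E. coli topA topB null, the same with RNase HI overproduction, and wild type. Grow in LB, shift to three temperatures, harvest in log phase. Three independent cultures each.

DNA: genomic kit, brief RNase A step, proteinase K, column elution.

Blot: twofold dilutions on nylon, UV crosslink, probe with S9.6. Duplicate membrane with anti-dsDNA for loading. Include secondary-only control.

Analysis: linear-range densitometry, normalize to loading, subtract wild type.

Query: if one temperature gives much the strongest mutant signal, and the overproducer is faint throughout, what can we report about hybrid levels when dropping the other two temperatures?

Does a strong S9.6 signal mean more hybrids? Not necessarily. The antibody also binds double-stranded RNA. Would this preparation remove that? I cannot count on it. RNase A prefers single strands, particularly in salty buffers, and duplex RNA can survive a brief digest and pass through column purification.

Do the blot controls help? The anti-dsDNA membrane corrects loading, and the secondary-only control detects secondary binding. Neither identifies what S9.6 recognizes. Dilutions and replicates deal with saturation and noise. Subtracting wild type works only if the unwanted signal is equal across strains.

Is that likely here? I am doubtful. Losing both topoisomerases disturbs supercoiling and transcription. That could increase overlapping sense and antisense transcripts, and temperature could change their abundance and folding. The strongest condition might then be the one richest in duplex RNA.

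Does the faint overproducer settle the matter? It is tempting to think so, because RNase HI degrades the RNA in hybrids. But it acts throughout growth. By removing R-loops, it also relieves the mutant's transcription and replication defects. Any duplex RNA produced as a consequence of those defects could fall too. So a faint overproducer shows that the signal depends on RNase HI activity in the cell. It does not identify the molecule on the membrane.

I think hybrids probably contribute, but I am unsure that they determine the temperature ranking. As drafted, you can report only that one temperature gave the strongest S9.6 signal and that RNase HI overproduction suppressed it. Before dropping the others, I would treat DNA from all three temperatures with RNase III, then split each sample for RNase H or mock digestion. Choose the temperature with the most signal that survives RNase III and disappears with RNase H. You can report that as the highest relative level of recovered hybrids.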